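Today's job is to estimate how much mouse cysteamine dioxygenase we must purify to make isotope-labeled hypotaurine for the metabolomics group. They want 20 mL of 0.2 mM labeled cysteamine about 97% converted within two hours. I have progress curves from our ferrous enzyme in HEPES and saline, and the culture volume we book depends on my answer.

Scaling from those curves would have me making roughly seven times too much protein. I'll budget for 55% glycerol, which boosts kcat/KM by that factor, apparently by helping cysteamine chelate the iron productively. I can't economize with a low percentage or substitute sucrose, PEG-200 or BSA, which inhibit.

I need five half-lives of 1,440 seconds each. Taking kcat/KM as roughly 500 M⁻¹s⁻¹, [E] = 0.693/(500 × 1,440), or about 1 µM. That means 20 nmol of ferrous enzyme. Since the evidence is thin, I'll confirm hypotaurine yield in a small aerated reaction, using glycerol-matched standards, before booking.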